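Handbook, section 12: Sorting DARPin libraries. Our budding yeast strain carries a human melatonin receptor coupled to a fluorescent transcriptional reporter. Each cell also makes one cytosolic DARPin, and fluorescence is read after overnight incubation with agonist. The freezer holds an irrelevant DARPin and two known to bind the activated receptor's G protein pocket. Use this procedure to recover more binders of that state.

1. Leave the gate undecided. Pocket binders compete with G protein but can apparently also chaperone receptor to the surface. Below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. Collecting dim cells by default may discard the best binders.
2. Titrate agonist with all three DARPins in library format. Calculate background-subtracted binder-to-control ratios at zero and maximal agonist, because these reveal the direction.
3. If the known binders inhibit, collect dim cells. If they enhance, collect bright cells with agonist, keeping twofold enhancers.
4. Counter-sort enhancers without agonist, keeping baseline cells, to remove constitutive activators.
5. Retransform to exclude host effects. Enhancer hits should reproducibly give about double the maximal output or more, with basal output unchanged.
6. Measure surface receptor with and without DARPin, since chaperoning predicts gains that track signaling.
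7. Test an unrelated receptor and an agonist-affinity shift, because brightness proves neither specificity nor state preference.

Enhancement evidence is limited to a few nanobodies and one receptor, so never skip step 2.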